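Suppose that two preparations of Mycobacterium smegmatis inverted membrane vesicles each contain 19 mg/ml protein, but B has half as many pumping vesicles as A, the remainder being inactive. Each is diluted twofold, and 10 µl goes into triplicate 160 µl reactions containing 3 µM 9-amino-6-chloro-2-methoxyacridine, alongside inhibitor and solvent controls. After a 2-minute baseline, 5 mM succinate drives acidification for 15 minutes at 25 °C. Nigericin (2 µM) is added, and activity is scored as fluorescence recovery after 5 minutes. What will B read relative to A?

Your wells each contain 95 µg of protein, about 0.6 mg/ml, and only 0.48 nmol of dye. Nigericin releases whatever dye the active vesicles have captured, so the signal follows vesicle number only while most dye remains free.

At roughly 1 µl of lumen per mg, the vesicles occupy 0.06% of the well. Trapping plus membrane binding could plausibly concentrate dye a few thousandfold, capturing over half of it. Halving the active vesicles halves the ratio of captured to free dye, so if A quenches a fraction Q, B/A is approximately 1/(2 − Q). Quenches of 50%, 75% and 90% give ratios of 67%, 80% and 91%. Near proportionality requires a quench below about 20%, which seems unlikely at this loading.

Succinate is ample at 5 mM, but dissolved oxygen is only about 250 µM. Ignoring resupply from the surface, respiration of roughly 30 nmol oxygen per minute per mg would exhaust it within 15 minutes. That rate is plausible, and A would run short first, losing some quench before nigericin and narrowing or even reversing the difference. Upward drift in A's trace would flag this.

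I would expect B to read roughly 70 to 90% of A, despite having half the pumping vesicles, mainly because the dye response saturates. Run a dilution series of both and compare the protein needed for the same modest, stable quench. B should need twice as much.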